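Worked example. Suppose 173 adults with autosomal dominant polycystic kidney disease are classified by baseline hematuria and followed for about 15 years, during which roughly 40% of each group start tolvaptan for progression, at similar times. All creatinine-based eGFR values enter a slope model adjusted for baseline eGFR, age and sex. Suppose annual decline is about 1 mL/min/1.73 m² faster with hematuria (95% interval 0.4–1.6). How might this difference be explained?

I picture a nephron in one of these kidneys. Cysts compress it and stretch the surrounding vessels, and it filters harder as its neighbours fail. Occasionally a vessel ruptures, so blood in the urine is a plausible sign of a kidney under greater structural strain. The tubule may also be plugged by red cells or exposed to haem and iron, which could add injury if bleeding recurs.

Then I ask whether that nephron is still in its natural state when creatinine is measured. Once tolvaptan starts, vasopressin signalling falls, and filtration drops reversibly by a few mL/min/1.73 m² within weeks. Afterwards, decline slows by roughly 1 mL/min/1.73 m² a year. That is as large as the difference in question, so treatment deserves a look. To create the whole gap through its benefit, however, nearly all of one group and almost none of the other would need treatment throughout. Here about 40% of each start at similar times, so both the dip and the benefit should largely cancel. Treating those who progress fastest would, if anything, tend to narrow the gap.

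A bleed with clot obstruction could also raise creatinine temporarily, and all values enter the model. But an extra 1 a year amounts to about 15 mL/min/1.73 m² over follow-up. Scattered, reversible dips are unlikely to produce that, and a dip at baseline would make subsequent decline look slower.

I would read this as a real association between hematuria and faster loss of function, which tolvaptan is unlikely to explain. Most probably, hematuria marks more severe cystic disease, such as larger kidneys or a more aggressive genotype, which baseline eGFR misses while surviving nephrons compensate. Direct injury from bleeding may contribute, but these data cannot separate the two. Adding baseline kidney volume and genotype would show whether hematuria carries prognostic information of its own.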